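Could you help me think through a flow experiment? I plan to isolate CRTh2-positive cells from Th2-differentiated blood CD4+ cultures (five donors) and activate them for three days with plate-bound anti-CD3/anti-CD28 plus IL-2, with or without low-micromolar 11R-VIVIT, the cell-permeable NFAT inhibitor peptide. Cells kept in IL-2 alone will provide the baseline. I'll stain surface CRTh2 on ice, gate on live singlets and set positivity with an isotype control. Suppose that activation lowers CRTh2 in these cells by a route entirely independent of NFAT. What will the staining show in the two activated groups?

The 11R tag stands out, because polyarginine peptides can disturb membranes and receptor trafficking. To change your result, though, it would have to substantially shift surface CRTh2 or blunt activation in surviving cells. Marked membrane damage generally needs higher concentrations, low-micromolar dosing is usual for this peptide in T cells, and your live gate excludes leaky cells, so that is unlikely here.

Both activated groups should show a similar fall in CRTh2-positive percentage and median fluorescence compared with IL-2 alone. VIVIT may reduce NFAT-dependent cytokine production, but the added IL-2 covers the main growth requirement. Within each donor, expect the two activated histograms to largely overlap, with no rescue of CRTh2 by VIVIT.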